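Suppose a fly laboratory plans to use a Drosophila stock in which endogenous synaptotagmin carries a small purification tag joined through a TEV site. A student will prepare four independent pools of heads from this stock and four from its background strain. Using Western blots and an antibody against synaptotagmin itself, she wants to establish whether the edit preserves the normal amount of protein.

**1. Why would a fainter band be insufficient evidence of lower expression?**

An attached tag can reduce blot signal. This is known for one N-terminal insert on mouse GluA2, where removal restores wild-type intensity. The cause remains open, and its relevance to fly synaptotagmin has to be checked.

**2. What should she do at the bench?**

She should make lysates without SDS, iodoacetamide or heating, and incubate portions from both strains with TEV or vehicle. She then denatures them and blots everything together in the linear range. A successful digest gives one band near normal size, abolishes tag detection and leaves the background strain unchanged. For each treatment, she calculates the tagged/background ratio and its confidence interval from whole band regions normalized to loading.

**3. How should the ratios guide her?**

If both lie near one with narrow intervals, ordinary blots will serve in future. If they differ beyond replicate scatter, she keeps digesting. A low ratio after digestion calls for a second kind of measurement. For this comparison, she takes abundance from the digested samples.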